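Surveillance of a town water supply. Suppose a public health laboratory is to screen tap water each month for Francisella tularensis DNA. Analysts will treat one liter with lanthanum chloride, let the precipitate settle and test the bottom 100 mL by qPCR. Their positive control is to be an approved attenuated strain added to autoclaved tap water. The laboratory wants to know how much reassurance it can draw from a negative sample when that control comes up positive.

Such a control shows that the procedure works in autoclaved water, which can be a poor guide to the town's samples. Lanthanum flocculation that performs well after autoclaving can leave only about 10% of the bacteria, or fewer, in the floc phase of ordinary tap water. Since that phase is 10% of the sample, the analyst has concentrated nothing, even while the control looks healthy.

The remedy is to dissolve sodium bicarbonate in the sample before adding lanthanum. Its effect depends on the species. For F. tularensis at 10⁶–10⁷ CFU per liter, expect a quarter to a half in the floc, an enrichment of roughly 2.5- to 5-fold. The higher capture of E. coli should not be borrowed for this organism.

To choose a protocol, work under the containment required for the control strain. Collect four liters from the supply, leave them non-autoclaved and add about 10⁶ CFU to each. Bring one pair to 20 mM sodium bicarbonate, and then bring both pairs to 0.2 mM LaCl₃. After 20 minutes of mixing and an hour of settling, take off the top 900 mL and homogenize what remains. Run qPCR on DNA from each fraction. Multiply the floc concentration by 100 mL and the supernatant concentration by 900 mL, and divide the first product by the sum of the two.

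The result is a share of the detected DNA and does not account for all losses. Shares are also more erratic when cells are scarce, and the benefit is unproven for naturally occurring bacteria. A negative therefore means only that no DNA was detected, within a limit checked using low spikes in the real water.

The laboratory should prepare its controls in non-autoclaved water and use bicarbonate if it clearly improves on roughly 10% capture. Above 60% with lanthanum alone, it can be omitted. If both versions fall short of the sensitivity surveillance demands, another concentration method should be chosen.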